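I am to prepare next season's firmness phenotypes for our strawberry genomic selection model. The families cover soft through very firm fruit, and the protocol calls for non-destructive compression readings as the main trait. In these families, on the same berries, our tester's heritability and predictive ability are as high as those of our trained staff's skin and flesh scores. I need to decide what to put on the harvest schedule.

I would hesitate if the tester's only credential were agreement with our staff. In strawberries this variable, compression readings can track hand scores and still miss the associations that the scores pick up. But ours already equals them on heritability and predictive ability, using the same fruit from the families I will be working with. That is the evidence needed to rely on an instrument. I will book the tester, keep its readings as the main trait and follow the protocol as written.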